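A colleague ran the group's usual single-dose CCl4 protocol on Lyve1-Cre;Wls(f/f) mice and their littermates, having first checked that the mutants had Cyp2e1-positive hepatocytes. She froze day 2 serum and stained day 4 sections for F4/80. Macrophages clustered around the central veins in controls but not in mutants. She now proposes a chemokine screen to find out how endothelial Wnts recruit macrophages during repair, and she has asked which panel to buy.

Hold the order until you know whether the mutants were injured. Macrophages gather in response to dead hepatocytes, and mice lacking endothelial Wls before a single CCl4 dose can escape detectable damage altogether. The screen might simply compare injured with uninjured liver. The Cyp2e1 check does not settle this, because even normal livers spare their outermost positive layers.

1. Assay the frozen serum for ALT/AST and score necrosis on adjacent sections. Compare mutants with the dosed littermates and with vehicle-treated mutants. Expect them to resemble the latter, but measure it, since other zonation mutants have partly reduced or unchanged injury.
2. Run a small pilot with an earlier bleed before calling the line protected. The supporting evidence is sparse and does not exclude slight or brief injury.
3. Move the recruitment question to Cdh5-CreERT2;Wls(f/f) mice. Give CCl4 on day 0, followed by tamoxifen on three successive days, so that the chemical meets a normally zonated liver.
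4. Treat Cre-only controls identically and include both genotypes without CCl4. Deletion changes zonation on its own, so each genotype needs its own baseline.
5. Confirm similar ALT/AST rises on day 2, then examine histology and F4/80 on days 3–5. Because macrophages are your outcome, let enzymes and necrosis decide whether injury matches. If it does not, later differences cannot be assigned to repair alone.
6. Map glutamine synthetase, Cyp2e1 and E-cadherin around days 5, 7 and 15. Controls should nearly recover within a week, whereas mutant zonation should remain abnormal. E-cadherin normally spreads on days 2–5, so only persistence counts as a defect.

Buy the panel only if recruitment still differs after comparable injury. With deletion delayed, expect infiltrates in both genotypes. Any conclusion will apply to endothelium broadly, since this driver cannot distinguish sinusoidal from central vein sources.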